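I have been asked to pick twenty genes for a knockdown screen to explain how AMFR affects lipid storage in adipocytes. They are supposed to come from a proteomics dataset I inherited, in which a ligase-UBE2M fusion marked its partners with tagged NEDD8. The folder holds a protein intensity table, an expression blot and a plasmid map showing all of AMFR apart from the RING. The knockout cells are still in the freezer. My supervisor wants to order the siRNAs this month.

A table like this reflects ligase binding only if the fusion actually transferred NEDD8, and my expression blot cannot tell me that. With its membrane region retained, an AMFR fusion can be present yet scarcely active. I might be choosing twenty background proteins.

So I will thaw the cells and compare the inherited plasmid with two new UBE2M fusions, CUE alone and CUE through G2BR. My instinct is to dismiss these as mere ubiquitin- and E2-binding pieces, but they can label FAF2 despite its membrane anchor. That evidence is narrow, so I need my own check. With tagged NEDD8 in every sample and unfused AMFR as my baseline, I will require both more total conjugates and modified FAF2.

If the old construct passes, I can use its table. Otherwise I will repeat the proteomics with whichever fragments pass, adding free UBE2M and a CUE binding mutant as controls. My picks will remain candidates until tested with intact AMFR. I will tell my supervisor today that the order depends on these blots.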